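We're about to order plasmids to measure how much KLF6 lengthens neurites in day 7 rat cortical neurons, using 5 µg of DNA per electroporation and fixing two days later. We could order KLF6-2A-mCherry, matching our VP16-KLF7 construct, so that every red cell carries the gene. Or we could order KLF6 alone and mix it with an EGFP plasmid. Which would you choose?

The first option buys certainty about which cells have the gene by changing how its protein is made. Such changes can reduce activity, and a sister protein is an unreliable guide to how much.

Both routes could therefore understate your effect, but very unequally. With a suitable mixture, the few green cells lacking KLF6 should cost you under a tenth of it. The 2A construct can cost most of it, enough to make KLF6 seem inactive, even though VP16-KLF7 performs well that way. Why they differ is unexplained.

Order untagged KLF6 in a CMV vector, with its stop codon. Use one part reporter to four parts test plasmid, which for you means 1 µg of EGFP and 4 µg of KLF6. Substitute 4 µg of a matching EBFP plasmid in controls, and confirm by immunostaining that green neurons overexpress KLF6.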